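Reading quickly, I would take equal resistance to cold detergent to mean that a protein holds equally well to lipid rafts in two strains. But even a feeble hold survives the cold. It takes an intermediate temperature to separate feeble from firm.

Similarly, mice immunised with a heavily tagged protein favour tag-binding B cells so strongly that deleting a restraining gene adds little. Sparser tagging uncovers the effect. Both assays are run so near their limits that real differences vanish.

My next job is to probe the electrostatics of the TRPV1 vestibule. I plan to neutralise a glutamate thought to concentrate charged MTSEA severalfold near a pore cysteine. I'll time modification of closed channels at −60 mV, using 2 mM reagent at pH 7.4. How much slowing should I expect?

Local reagent supply is my hidden variable, and 2 mM could be my cold detergent or heavy tagging. I suspect I'd see very little slowing and wrongly write off the glutamate.

Modification at one TRPV1 site is almost saturated at this dose, apparently held back by a slow conformational change. Ten times less active reagent only doubles the time constant there, and more thiolate needn't shorten it. I can't assume those numbers for my constructs, so I'll test each at 2 and 0.1 mM, repeating at pH 9.5 to check that the charged form governs the rate. Then I'll fit time constant against inverse charged concentration with a free intercept. Weaker attraction should steepen the slope, whereas altered exposure should move the intercept too.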